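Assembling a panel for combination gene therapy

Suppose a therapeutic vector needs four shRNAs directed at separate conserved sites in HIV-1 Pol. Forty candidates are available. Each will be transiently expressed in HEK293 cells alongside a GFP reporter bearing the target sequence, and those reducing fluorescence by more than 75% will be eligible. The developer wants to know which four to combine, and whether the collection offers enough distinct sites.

The number of eligible hairpins depends on how the reporter is built. Placing all of pol behind GFP saves cloning, but most anti-Pol hairpins in these cells give weaker knockdown on 1.5–3 kb inserts than on fragments near 500 bp. The difference averages some 15 percentage points. A good hairpin can thus miss the threshold, taking a valuable conserved site out of the combination.

Divide the targeted regions into pieces of 425–650 bp, clone each after the GFP stop codon, and pair every candidate with the piece containing its site. Measure fluorescence by flow cytometry after 48 hours, including an untargeted red reporter. Then calculate:

Knockdown (%) = 100 × [1 − (green/red with hairpin)/(green/red with empty vector)].

This normalisation cannot compensate for a long insert. Shortening lifts most scores, although some hairpins remain weak, and it has not been shown to order candidates more accurately.

Shortlist more than four hairpins that exceed 75% while leaving red fluorescence near control. Test them against the native transcript, where some will behave differently, and combine four confirmed hairpins at distinct sites.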